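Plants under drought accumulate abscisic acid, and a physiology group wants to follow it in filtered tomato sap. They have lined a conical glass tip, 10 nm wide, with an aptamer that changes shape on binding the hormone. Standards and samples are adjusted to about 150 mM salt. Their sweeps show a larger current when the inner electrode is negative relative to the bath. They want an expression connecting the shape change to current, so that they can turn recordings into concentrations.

Treat the DNA as a charged, ion-permeable layer whose thickness changes from h0 to h. Define x = ln(h/h0), which is positive for expansion.

The layer's total charge stays roughly fixed, so its density becomes ρ = ρ0·h0/h, giving Δln ρ = −x. Assume that ions diffuse faster in a looser layer, with D = D0·h/h0, giving Δln D = x.

Denser charge strengthens rectification, raising the high current magnitude H and lowering the low current magnitude L. Faster diffusion raises both. For small changes, with positive sensitivities a, b, c and d, we can write:

Δln L = −a·Δln ρ + b·Δln D = (a + b)x

Δln H = c·Δln ρ + d·Δln D = (d − c)x

The low branch carries a sum, while the high branch carries a difference. When c and d are comparable, the temptingly large current hardly responds, even as the small one shifts by around a tenth. Expansion raises L and contraction lowers it. A model with charge alone omits b and underestimates that signal.

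The procedure follows from these expressions.

1. Compute r = log10(|I(+V)|/|I(−V)|). A coated tip should give roughly −0.5, placing L at positive bias.
2. Find the sign of x by molecular dynamics or quartz crystal microbalance, where a frequency rise suggests contraction. The hormone's charge does not determine it.
3. Keep the pore radius near the layer thickness, about 5 nm, so that a movement of about 1 nm matters.
4. Calibrate L/L0 − 1 near +0.5 V, where L0 is the blank value. Read sap samples from the unsaturated part of this empirical curve, which need not follow an equilibrium isotherm.
5. Retain full sweeps. Expansion should make r less negative, contraction should make it more negative, and scrambled DNA should give no response.

The diffusivity law is assumed and the model is only qualitative. Nothing forces c to equal d, so the group should compare both polarities in spiked sap.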